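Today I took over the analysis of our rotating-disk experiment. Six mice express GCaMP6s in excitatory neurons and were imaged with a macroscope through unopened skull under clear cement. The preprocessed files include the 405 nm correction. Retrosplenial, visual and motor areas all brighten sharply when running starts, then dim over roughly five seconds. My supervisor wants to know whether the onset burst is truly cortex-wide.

I cannot answer from these animals alone. Shifts in blood absorption can draw that whole shape through skull without any calcium sensing, and the violet correction is not guaranteed to erase it. I will ask for mice expressing GFP in excitatory neurons, prepared, imaged and analyzed exactly like ours. At comparable speeds, an area counts as activated only if its burst clearly exceeds theirs. Swapping bone for glass should mostly abolish the false burst while leaving the dimming. With so little published evidence, I will let our own controls decide whether the correction works.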